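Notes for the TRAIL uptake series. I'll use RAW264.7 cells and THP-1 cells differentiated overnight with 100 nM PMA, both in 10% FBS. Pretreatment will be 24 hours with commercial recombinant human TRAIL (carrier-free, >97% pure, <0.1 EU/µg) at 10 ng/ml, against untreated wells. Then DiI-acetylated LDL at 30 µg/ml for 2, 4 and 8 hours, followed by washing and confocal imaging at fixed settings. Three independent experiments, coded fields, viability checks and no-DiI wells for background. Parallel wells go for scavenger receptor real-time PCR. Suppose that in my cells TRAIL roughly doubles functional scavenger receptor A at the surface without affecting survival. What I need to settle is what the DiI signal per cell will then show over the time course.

Acetylated LDL enters through scavenger receptor A, which recycles while the lipophilic DiI accumulates in endosomes and lysosomes. Signal per cell therefore approximates cumulative uptake.

One concern is saturation, since 30 µg/ml is probably near or above the concentration needed to occupy most receptors. That would not hide the effect, because uptake at saturation scales with receptor number. Ligand depletion is also unlikely at this concentration in ordinary culture volumes.

A second concern is that other receptors, including CD36, contribute uptake that may not change. Scavenger receptor A is normally the major route for this ligand, so they should only temper the increase. If it carries roughly 60 to 80% of baseline uptake, doubling it gives a 1.6- to 1.8-fold signal. Overnight PMA may leave THP-1 cells with a lower share and a somewhat smaller effect.

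The DiI signal should rise from 2 to 8 hours in both groups and be higher with TRAIL at every time point, by roughly 1.5- to 2-fold after background subtraction. The absolute gap should widen, although the ratio may narrow slightly as accumulation slows. Setting acquisition on the brightest 8-hour TRAIL wells will keep that difference within the detector's range.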